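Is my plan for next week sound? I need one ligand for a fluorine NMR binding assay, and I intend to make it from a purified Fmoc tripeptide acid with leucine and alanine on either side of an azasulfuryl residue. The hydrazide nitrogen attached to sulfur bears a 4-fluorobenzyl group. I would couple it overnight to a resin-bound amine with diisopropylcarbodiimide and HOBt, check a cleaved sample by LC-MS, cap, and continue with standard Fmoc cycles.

Couple it directly, just as you propose. The fragments that call for a different route are those with an unsubstituted central azasulfurylglycine. They can put mainly their N-terminal residue on the resin, so that two residues go missing even though the amine is consumed. For those, you would protect the sulfonyl-bound hydrazide nitrogen with Fmoc and use Alloc at the N-terminus. In your compound the 4-fluorobenzyl side chain already occupies that nitrogen, so the condition for this failure is absent.

Swell the deprotected resin in DMF and shake it for 18 hours with the acid, diisopropylcarbodiimide and HOBt. Using 1.25 equivalents of each is a sensible way to conserve the fragment. Wash, cleave a few milligrams, and look at conversion and product mass by LC-MS. If much starting peptide remains, repeat the coupling as you would for any slow acylation. Then cap and deprotect with 20% piperidine.

Keep the ordinary N-terminal Fmoc building block and run the synthesis as scheduled.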